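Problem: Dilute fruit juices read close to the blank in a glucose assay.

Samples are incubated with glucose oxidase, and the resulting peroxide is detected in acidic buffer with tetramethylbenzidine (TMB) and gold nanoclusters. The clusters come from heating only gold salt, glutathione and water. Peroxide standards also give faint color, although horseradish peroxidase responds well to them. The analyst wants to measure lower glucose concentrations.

Change the pH at which the catalyst is grown. Without base, the clusters form near pH 2 and are weak catalysts despite normal size and ligand content, so adding more is wasteful. Bring a fresh gold and glutathione mixture to about pH 10 with NaOH, then heat for 24 hours at 70 °C. Leave the color step acidic. Cluster activity should rise roughly thirtyfold, but the benefit for juice is unestablished and may be smaller. Check it by running glucose standards with both preparations at matched gold concentration.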